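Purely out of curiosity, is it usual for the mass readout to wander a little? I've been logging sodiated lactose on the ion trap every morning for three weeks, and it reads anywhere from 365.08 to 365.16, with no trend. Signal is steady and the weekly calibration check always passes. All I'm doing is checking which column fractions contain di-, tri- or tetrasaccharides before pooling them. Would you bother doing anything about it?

Yes, it's usual, and I wouldn't do anything about it. Sodiated lactose has a calculated m/z of 365.105, so your readings all fall within about 0.06 of the true value. That's comfortably normal for a unit-resolution ion trap, where errors of 0.1 or so are routine. Small changes in the number of trapped ions, room temperature and peak centroiding all move the readout a little. With no trend, steady signal and passing calibration checks, your log describes a healthy instrument.

It also has no bearing on your pooling. The sodiated hexose di-, tri- and tetrasaccharides appear at m/z 365.1, 527.2 and 689.2, so they're 162 apart, about two thousand times your whole spread. A window of 0.5 on either side of each will catch them reliably.

Keep the weekly calibration check as it is and carry on pooling.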